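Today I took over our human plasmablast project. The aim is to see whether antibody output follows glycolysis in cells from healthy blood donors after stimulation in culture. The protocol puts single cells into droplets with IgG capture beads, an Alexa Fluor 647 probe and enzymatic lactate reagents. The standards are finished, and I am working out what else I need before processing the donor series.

Standards cannot tell me whether cells plus lactate reagents destroy this dye. Mouse B cells can, but human cells need checking. I will image my most stimulated cells with and without the reagents, tracking whole-droplet brightness because bead ratios can hide fading. Percent loss is 100 × (first reading − lowest later reading) / first reading. Above the median plus three standard deviations of occupied, kit-free droplets, I will call IgG unmeasurable and report that fraction. Excluding those cells could favor low lactate producers, so if many fade, population IgG must come from the kit-free run.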